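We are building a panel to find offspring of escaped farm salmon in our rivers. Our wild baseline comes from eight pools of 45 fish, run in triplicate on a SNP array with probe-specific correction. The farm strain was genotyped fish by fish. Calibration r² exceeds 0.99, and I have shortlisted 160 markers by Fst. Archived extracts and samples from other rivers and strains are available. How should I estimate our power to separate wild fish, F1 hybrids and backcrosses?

Your wild frequencies may make the two stocks look more different than they are, which would overstate power. Random error adds roughly its variance divided by between-population heterozygosity to Fst. Rare shared alleles may also go undetected, with out-of-range estimates clipped to 0 or 1. A high r² can hide both problems, especially in a regression through the origin, and withheld pools carry them too.

1. **Measure the inflation.** Individually genotype the members of some wild pools, preferably fish not used for calibration. Calculate Fst against the farm strain from their genotypes and again from their pools, both genome-wide and for your 160 markers. Record the differences.

2. **Remove apparent fixation.** Set wild frequencies of 0 to ε and those of 1 to 1 − ε. Start with ε = 0.025, then tune it to the true frequencies of alleles the pools scored as absent.

3. **Shift the wild baseline toward the farm strain.** For each resulting frequency f, sample Beta(kf, k(1 − f)) with k = 200. Accept the first draw lying closer than f to the farm frequency. Accepting draws in both directions would just add noise. Leave the individually typed farm frequencies alone.

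4. **Confirm the effect.** Simulate the parental populations and recalculate panel Fst. Aim for a fall at least as large as the panel inflation in step 1, lowering k if necessary. Then generate and classify the hybrids and backcrosses.

5. **Handle marker selection separately.** Top-ranked SNPs owe some of their rank to chance. Repeat the simulation with rivers and strains that had no role in the shortlist, adjusting any population estimated wholly or partly from pools.

The evidence behind this procedure is narrow, and it has been evaluated only on simulated hybrids. Rely on your own measurement of inflation, particularly if the archived DNA is degraded. Report the power as a conservative simulation, and do not present the adjusted frequencies as unbiased estimates.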